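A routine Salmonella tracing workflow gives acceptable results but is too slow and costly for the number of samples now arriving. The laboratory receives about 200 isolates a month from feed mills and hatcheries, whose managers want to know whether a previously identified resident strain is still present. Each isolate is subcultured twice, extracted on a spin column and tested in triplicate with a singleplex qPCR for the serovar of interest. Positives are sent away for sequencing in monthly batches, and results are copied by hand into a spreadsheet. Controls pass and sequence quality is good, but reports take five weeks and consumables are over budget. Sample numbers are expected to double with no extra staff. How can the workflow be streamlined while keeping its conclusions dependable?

Screen with a qPCR specific to the resident strain, designed from your existing genomes, so that most reports no longer wait for sequencing.

- Validate it and set Ct cutoffs against resident and unrelated isolates of the same serovar, then multiplex it with the serovar target and an internal control.
- Test a boiled lysate of one well isolated colony in a single well, repeating only ambiguous results.
- Report matches as presumptive within days, and freeze the isolates.
- Sequence weekly, limited to new sites, recurrences after cleaning, serovar positives lacking the marker and about 10% of routine matches. Some resident isolates may have lost the marker, so report serovar positives lacking it as unresolved until sequenced.
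- Barcode samples and import results automatically.

Run both workflows on 50 to 100 isolates before switching. If no specific marker exists, keep the other savings and sequence one positive per site each week.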